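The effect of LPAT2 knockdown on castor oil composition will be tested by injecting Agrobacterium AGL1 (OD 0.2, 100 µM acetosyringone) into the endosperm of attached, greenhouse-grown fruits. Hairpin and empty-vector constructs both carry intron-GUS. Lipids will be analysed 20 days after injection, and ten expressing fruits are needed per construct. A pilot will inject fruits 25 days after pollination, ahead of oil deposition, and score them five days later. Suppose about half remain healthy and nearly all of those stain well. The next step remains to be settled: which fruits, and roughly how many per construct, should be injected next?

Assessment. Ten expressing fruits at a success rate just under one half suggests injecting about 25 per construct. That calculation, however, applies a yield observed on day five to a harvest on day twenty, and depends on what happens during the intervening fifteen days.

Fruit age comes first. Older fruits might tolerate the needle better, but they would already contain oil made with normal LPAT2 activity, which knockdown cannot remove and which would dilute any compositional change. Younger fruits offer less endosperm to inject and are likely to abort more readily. The useful age is thus the earliest at which enough injected seeds last twenty days, and the pilot has not shown that 25 days qualifies. Good staining establishes delivery, while the loss of half the fruits so soon shows an injury that may still be running its course.

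Where tolerance begins has to be learned by trial, and the little experimental evidence available in castor puts it at about 40 days. Losses then are still 50 to 60%, but oil is being made at its highest rate, leaving room for knockdown to show. Seeds injected at 20 to 30 days tend to keep aborting until almost none remain, so a larger batch of those would probably fail too.

Fruits at about 40 days after pollination should be injected next, roughly thirty per construct, which should leave twelve to fifteen to stain at harvest. Empty-vector fruits should be injected at the same age, with abortion recorded in both groups until day twenty to check that survival holds in these plants.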